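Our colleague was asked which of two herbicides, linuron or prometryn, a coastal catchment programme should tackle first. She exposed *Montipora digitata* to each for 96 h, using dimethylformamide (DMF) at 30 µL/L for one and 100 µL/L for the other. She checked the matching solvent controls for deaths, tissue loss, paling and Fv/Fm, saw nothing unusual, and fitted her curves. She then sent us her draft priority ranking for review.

Signing off this ranking could attribute to the herbicides a difference that partly reflects unequal solvent stress. Both DMF doses meet the accepted 100 µL/L ceiling, yet both can cause this coral to eject mesenterial filaments. Her checks would miss that, since those four measures can remain normal at fifteen times the ceiling. We do not know whether DMF changes either herbicide's potency, so the order is unconfirmed.

We recommend repeating both series without a carrier. She should stir each solid in excess with seawater, in glass, for at least two days at test temperature. After an hour or more of settling, she should draw off the middle 80%, free of particles, and dilute it. Solutions need renewing at 48 h, with fresh and spent water analysed. Each herbicide's bleaching EC50 or LC50, whichever is lower, can then be compared with catchment concentrations.

Should DMF be essential, both series need the same dose, ideally no more than about 6 µL/L. She must then score filament ejection against seawater controls, because untreated fragments occasionally do it too.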